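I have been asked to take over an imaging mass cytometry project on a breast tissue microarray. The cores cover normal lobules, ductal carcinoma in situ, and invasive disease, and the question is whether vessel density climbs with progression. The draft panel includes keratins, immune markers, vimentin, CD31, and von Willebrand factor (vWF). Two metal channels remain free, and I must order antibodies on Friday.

Metal tags still depend on antigen being there to detect. Most capillaries in normal lobules can stain for CD36 while showing neither CD31 nor vWF, so my two vascular markers could share a blind spot. Invasive tumor vessels are generally CD31-positive and CD36-negative, and those around in situ lesions span both patterns. A change in phenotype could thus pass for a steady rise in density.

I'll give the free channels to CD36 and laminin. After outlining intralobular, interlobular, and tumor stroma separately, I'll remove adipocytes by morphology. I'll validate CD36-only structures by their laminin sheaths and connections to CD31-positive vessels, merging CD36-positive pericytes with the vessel they surround.

My density will be (CD36-only + CD31-only + double-positive vessels) / area, and I'll report each class's share too. Using CD36 alone would simply move the undercount into the cancers.

Reports from different groups are mixed, and detection depends on the assay. Before acquiring the whole array, I'll titrate CD31 on lobular capillaries and check the CD36-only fraction at each stage across several thresholds.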